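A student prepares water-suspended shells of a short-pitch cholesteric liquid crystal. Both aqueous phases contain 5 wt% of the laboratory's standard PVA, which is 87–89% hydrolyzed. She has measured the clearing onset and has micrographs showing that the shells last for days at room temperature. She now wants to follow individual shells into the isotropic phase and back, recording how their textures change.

**Does stability at room temperature show that her shells will last?**

No. This grade is quite surface-active and protects shells that remain cholesteric. They can even survive heating, yet burst within seconds of cooling back from isotropic. Longer chains do not help.

**What should she change, and how can she check it?**

She should use 5 wt% PVA of at least 98% hydrolysis inside and outside, dissolved at 90–95 °C. The evidence is qualitative and covers one mixture family, so she should count a small sample before and after a full cycle, approaching clearing at about 0.3 K/min and starting her video before cooling.

**How will that choice affect the textures?**

Her original grade lets anchoring turn from tangential toward normal about 1.5 K below clearing, producing focal conic domains. A 98% grade largely removes this change, and 99+% removes it entirely. After clearing, expect an irregular fan texture on cooling. To study focal conic domains, she should keep a separate batch in her original PVA and stay below clearing.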